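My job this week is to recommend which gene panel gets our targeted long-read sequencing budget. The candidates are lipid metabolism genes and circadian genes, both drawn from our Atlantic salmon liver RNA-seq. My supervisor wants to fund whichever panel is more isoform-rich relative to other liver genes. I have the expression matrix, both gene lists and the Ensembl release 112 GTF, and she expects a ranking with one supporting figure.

Ranking two averages would be quick, but it assumes that the annotation lets counts run as high as the evidence goes. Salmon counts in this release seem to end at ten. If that is a cap, the richer panel probably loses more, and I could report a near tie where there is a good reason to choose.

Each average would fall short by the share of genes at the cap multiplied by their mean number of missing isoforms. I can measure the share, but the GTF cannot tell me the second number. So this is my order of work.

1. I will count unique transcript IDs per gene before any liver filtering and print the entire frequency table.
2. I will look for a cliff at ten and for genes accumulating there. The technical explanation is unconfirmed, so I will also look those genes up in RefSeq to see whether they exceed it. If the tail actually fades out smoothly, I can skip the exclusion below.
3. My histogram will stop at the ceiling, with the final bar marked "ten or possibly more".
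4. I will give the percentage in that bar for both panels and the background. This belongs at the top of the recommendation, since these genes may be especially worth sequencing.
5. I will calculate means after setting those genes aside in all three groups, leaving the expression analysis intact. That pushes the means down and is no proven cure for bias, so I will label them as covering genes with nine or fewer transcripts.
6. My background will be genes that cleared the same filters as the panels.
7. I will compare groups by permuting Wilcoxon ranks within expression bins, with ceiling genes first left out and then included as top ties.

If both runs favour one panel, I will recommend it. Otherwise I will tell her that the ranking hinges on counts we do not know. Either way, I am ranking annotated models, and the liver may make a different number.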